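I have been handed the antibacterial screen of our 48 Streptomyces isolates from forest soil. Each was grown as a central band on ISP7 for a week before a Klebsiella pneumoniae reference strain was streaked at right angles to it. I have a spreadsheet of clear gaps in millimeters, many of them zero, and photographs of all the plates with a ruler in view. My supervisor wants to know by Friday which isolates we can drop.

I cannot drop anything on those zeros yet. They tell me only that Klebsiella grew beside the band. An indicator can grow there and still be thinned or absent farther out, and this paradoxical zone is known with these organisms on ISP7. I don't know whether our plates show it, so I have to look.

I will reopen the photographs and compare each streak, end to end, with one on producer-free agar of the same medium and age. I will label stretches as normal, impaired or no growth, noting their distances from the producer's edge. End minus start gives each length, and complete and partial inhibition get separate totals. Thinning counts only if it exceeds the variation among replicate controls.

If the controls are missing or fade along their length, I must repeat the assay, swabbing a 0.5 McFarland suspension evenly. Any isolate with better growth near it than farther away stays in and gets retested with fresh inoculum. Friday's list will call an isolate inactive under these conditions only if its entire streak matches the control.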